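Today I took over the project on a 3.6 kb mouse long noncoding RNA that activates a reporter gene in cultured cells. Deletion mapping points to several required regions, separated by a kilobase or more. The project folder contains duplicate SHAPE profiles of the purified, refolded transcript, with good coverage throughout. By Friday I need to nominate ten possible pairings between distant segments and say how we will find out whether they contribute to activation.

I should nominate helices from two folds, one with SHAPE and one using thermodynamics alone. The profiles report the prevailing shape of naked RNA, whereas activation happens among nuclear proteins. A helix needed there could be open in the tube, and the restraints would penalize it. Sampling more structures or nudging the parameters leaves most of that penalty in place.

First, I will fold the whole sequence both ways, with unlimited pairing distance and suboptimal sampling. I will force nothing that has not been independently verified.

Next, I will pool the distant helices and label them shared, SHAPE-only or thermodynamics-only. Substantial disagreement would be normal. I will choose four shared helices and three of each other kind, ranked by pairing probability within their class. An average across runs would sink the unique ones, including real helices that only SHAPE reveals.

The temptation will be to cross out thermodynamics-only choices that have reactive strands or local partners. I must leave them in, because a protein-dependent or transient contact could look exactly like that. Probing the same preparation again could not exclude them either.

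I will also look for complementary segments that the SHAPE model brings close without pairing, counting the base pairs crossed between them. A separation of a few tens is worth noting, though its predictive value is untested.

Each nominee gets two single-strand mutants and a double that restores complementarity. If the singles were to retain 0.5 and 0.4 of wild-type activity, independent defects would predict 0.2 for the double. Activity clearly above that product and both singles would support pairing, even without full rescue. I will retest weak effects with limiting RNA expression.

The evidence behind this plan is thin, and my allocation is a judgment call, so I will record rescue by class. Absence from both folds rules nothing out, especially as standard folding excludes pseudoknots.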